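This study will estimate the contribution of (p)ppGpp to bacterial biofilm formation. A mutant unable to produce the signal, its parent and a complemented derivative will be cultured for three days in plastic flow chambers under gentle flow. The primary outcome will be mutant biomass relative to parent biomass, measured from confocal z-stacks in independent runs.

The numerator of this outcome is likely to consist of residual aggregates. These are all that such mutants leave in flushed three-day chambers, and their cells are often filamentous or stain as dead. Whether they represent loose material or delicate biofilm remains open. Scoring them all could minimize the defect, while clearing them could magnify it. We will therefore measure how much the outcome depends on flushing.

We will first confirm planktonic growth of the mutant in the chamber medium and restoration of biofilm by complementation. All channels will receive SYTO 9 and propidium iodide (1:5) to reveal filaments and dead cells. Staining will not be used to judge attachment, because cells can stain as dead while bound to a surface.

The central measurement will use marked fields in mutant and parent channels. Each field will have a short time-lapse and a z-stack at the growth flow. Every channel will then receive the same flush, substantially faster than the growth flow but mild enough to preserve parent structures. The marked fields will be imaged again with unchanged settings.

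For each run, we will compute the mutant-to-parent biomass ratio before and after flushing. If the two are nearly equal, subsequent runs may omit the flush. If the second is lower, both will appear as results. Moving cells will be described as unattached. Stationary clumps lost in the flush will be described as easily dislodged, which covers both settled and weakly attached material.

Should drifting cells inflate the measurement, we will first try raising the flow in all channels after day three and before imaging, as a practical step without established gains in accuracy. Rates will be recorded in ml/h with durations. Any change of strain, surface, medium, temperature, flow or culture age will prompt the paired imaging again.

Removal by flushing will not be reported as absence of biofilm. We will conclude that the defect is partial only where residue holds its position on the surface through the flush.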